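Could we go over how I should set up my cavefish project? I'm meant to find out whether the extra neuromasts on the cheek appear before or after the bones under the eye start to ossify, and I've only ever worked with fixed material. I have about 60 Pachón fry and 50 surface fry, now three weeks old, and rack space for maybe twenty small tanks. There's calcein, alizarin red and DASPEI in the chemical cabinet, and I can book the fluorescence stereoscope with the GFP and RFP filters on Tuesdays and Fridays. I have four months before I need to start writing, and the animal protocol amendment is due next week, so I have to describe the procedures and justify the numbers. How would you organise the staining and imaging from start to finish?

I'd follow individual fish with DASPEI for neuromasts and live alizarin red for bone, so each fish gives you the order of events. Skip calcein, which overlaps with DASPEI in the GFP channel.

1. House eight fish per morph singly, using the other four tanks for reserves. Leave any surplus in the stock facility.
2. Pilot on three spares per morph as soon as you have approval. Extra neuromasts may already be present, so request younger fry in the amendment too.
3. Image weekly for up to 14 weeks, Pachón and surface fish mixed across Tuesdays and Fridays, leaving time for analysis.
4. Stain in 0.01% alizarin red S in tank water, buffered to about pH 7.4, for 15 minutes, and rinse three times for five minutes. Anaesthetise in about 100 mg/l buffered MS-222 and photograph the bone under RFP first, since DASPEI can bleed into that channel.
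5. After recovery, stain in fresh 0.005% DASPEI for 15 to 20 minutes in darkness, increasing towards 0.025% if the pilot is dim. Rinse, anaesthetise and photograph the same cheek under GFP. Keep illumination brief and transfer by cup.
6. Record standard length, cheek neuromast count and first mineralisation of each suborbital bone, scoring from coded images. Define "extra" beforehand against surface fish of equal length, because size tracks ossification better than age.
7. Monthly, stain three previously unstained siblings per morph to check whether repeated sessions reduce counts or delay bone. If they do, switch to fortnightly imaging or a size series of fish stained once.

For the amendment, that totals 46 fish (16 followed, 6 pilot and 24 controls), plus replacements and any younger fry. Eight Pachón fish all showing the same order gives p = 0.008 in a two-sided sign test, and six still gives 0.03 after losses. Describe the repeated anaesthesia, single housing and humane endpoints, and include final fixation so you can verify the bones by clearing and staining.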